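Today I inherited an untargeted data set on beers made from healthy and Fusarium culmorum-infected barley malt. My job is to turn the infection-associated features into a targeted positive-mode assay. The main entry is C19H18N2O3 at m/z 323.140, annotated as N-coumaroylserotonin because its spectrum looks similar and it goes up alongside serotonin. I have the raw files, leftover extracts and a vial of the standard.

My first impulse is to infuse the standard and take its best transition, but that assumes the name is right. What actually supports it? The formula cannot tell me which side of the amide bond holds an oxygen. A related amide could also rise with serotonin and share much of the spectrum.

The acyl ion is what I need. In this kind of beer, I should expect cinnamoyl at 131.050, whereas coumaroylserotonin gives 147.044. Subtracting cinnamoyl from the precursor leaves 192.090, one oxygen more than serotonin. That puts the oxygen on the amine and means an assay watching 147.04 could miss my marker.

So I will read the sample spectrum first. If it shows 131.050, I will optimize 323.1 → 131.05 on the extract, try 103.05 and 77.04 as qualifiers, and retain 147.04 during development. Spiked standard should then form its own peak. My transitions must also coelute with the original feature and exceed the control response.

I can only call it a putative oxygenated cinnamoyl-serotonin derivative and give relative responses. The evidence is narrow, so I will recheck each new matrix.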